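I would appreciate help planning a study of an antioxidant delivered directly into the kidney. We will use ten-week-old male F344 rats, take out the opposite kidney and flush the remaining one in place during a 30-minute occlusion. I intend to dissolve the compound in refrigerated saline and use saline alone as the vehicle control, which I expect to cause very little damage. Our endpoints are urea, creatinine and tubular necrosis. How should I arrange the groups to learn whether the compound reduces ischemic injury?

Change the vehicle first. A cold saline flush leaves these kidneys more injured than a plain clamp, with damage lasting through about day 5, when clamped kidneys are already recovering by about day 3. The extra vessel surgery may contribute. Your compound could look effective merely by offsetting harm from the procedure.

1. Default to histidine-tryptophan-ketoglutarate (HTK) preservation solution at 4 °C, and confirm that your compound dissolves in it. With identical surgery, HTK gives a smaller urea rise than saline over the first three days. Raising saline to 15 °C does not solve the problem, and you should not assume body temperature is safe.
2. Check the pattern in your own hands, because results differ between labs. In one experiment, run 4 °C HTK, 4 °C saline, and vessel incision and repair without a flush. That last group matters most, since even HTK may not beat no flush. Add shams, clamp-only rats and your compound in HTK.
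3. Hold ischemia at 30 minutes in every ischemic group, and use the same pressure for every flush.
4. Use a pilot to estimate the day 1 difference, d, and standard deviation, s. For 80% power at a two-sided α of 0.05, allow about 16(s/d)² + 1 rats per group. If d equals s, that means 17, plus losses.
5. Measure creatinine and urea at baseline and on days 1, 3 and 5. Score necrosis blind on days 3 and 5, allowing extra rats for the earlier tissue collection.
6. Confirm that shams stay normal and clamp-only rats are recovering by day 3. If saline, HTK and unflushed repair all do worse than clamping, examine your surgery.
7. Return to saline only if it does as well as both HTK and unflushed repair, with narrow confidence intervals.

Go ahead with cold HTK, and judge the compound against both its vehicle and the unflushed surgical control.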